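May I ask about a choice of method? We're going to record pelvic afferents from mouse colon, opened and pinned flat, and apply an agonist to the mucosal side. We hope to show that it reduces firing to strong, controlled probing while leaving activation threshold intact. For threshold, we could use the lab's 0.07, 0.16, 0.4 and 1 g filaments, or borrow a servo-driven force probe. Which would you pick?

Half of your hoped-for result is a negative, and one of your options would test it at just four levels. Testing that sparsely tells you which bracket a value lies in. Movement inside the bracket goes unrecorded, so the method leans toward the answer you want.

Your brackets are about 2.5-fold wide. An ending whose threshold doubled from 0.18 to 0.36 g would first respond to the 0.4 g filament on both occasions. Together with weaker firing, that would look like an agonist that tempers strong stimuli and spares gentle ones, when it actually dulls both. Filaments probably mask shifts this way in skin, although the evidence is indirect. For colon, treat it as a suspicion to test.

Borrow the probe, since unchanged filament medians wouldn't make the loss of firing selectively suprathreshold. Center it on the most responsive point, run a continuous ramp under force feedback, and take the force at the first evoked spike. The starting ramp for skin is 0 to 100 mN over 10 seconds, but your filaments reach only about 10 mN, so pilot a smaller, slower one. Then keep tip and rate the same throughout. Apply the filaments to the same endings and analyze them separately to learn whether they miss anything. Claim an intact threshold only if the confidence interval from the ramps excludes a shift you would care about.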